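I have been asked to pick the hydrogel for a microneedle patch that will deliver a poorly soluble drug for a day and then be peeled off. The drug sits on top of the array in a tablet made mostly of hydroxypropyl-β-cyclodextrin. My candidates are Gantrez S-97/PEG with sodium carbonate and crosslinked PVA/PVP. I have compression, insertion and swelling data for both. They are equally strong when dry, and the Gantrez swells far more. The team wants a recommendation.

My first thought is Gantrez, but none of my measurements involved the tablet. As it dissolves, it will soak the gel in concentrated cyclodextrin, and under those conditions Gantrez/PEG can leave its tips in skin by 24 hours, however strong it was when dry. Extra swelling need not deliver more drug, either. I cannot drop the cyclodextrin, since the drug needs it to dissolve.

So I will start with PVA/PVP crosslinked with citric acid, which is more likely to come out whole. The evidence is thin and the mechanism unproven, so I need to test each pairing myself.

Both gels will go into skin for the full day, under the real tablet and under a matched one with glucose replacing cyclodextrin. Before wiping anything, I will examine arrays and skin under magnification. For each replicate, tip loss is 100 × needles missing tips / needles originally present.

Loss only with cyclodextrin means I should change the gel. Loss with glucose too sends me back to curing, swelling and handling. I will compare permeation only among pairs that come out intact.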